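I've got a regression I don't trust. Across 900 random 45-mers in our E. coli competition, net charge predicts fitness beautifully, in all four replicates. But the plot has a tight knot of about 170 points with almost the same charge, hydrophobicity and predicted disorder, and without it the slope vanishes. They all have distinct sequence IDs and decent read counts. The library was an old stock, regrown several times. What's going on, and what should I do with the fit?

The knot is most likely one clone counted about 170 times. Independent random 45-mers shouldn't match so closely on all three properties. An old, regrown stock can become dominated by one clone, whose mutations and PCR or sequencing errors each get their own ID. All four replicates would agree because they share that stock.

Align the knot's DNA sequences and sort them by abundance. One dominant parent surrounded by variants one or two bases away confirms it. Variants holding a small, constant ratio to the parent suggest read errors, while those with their own trajectories may be real mutants. If they share only a segment, check for untrimmed vector or a frameshift into common downstream sequence, and fix the parsing.

Don't report the current slope. Merge error reads into their parents, then cluster all the peptides by single linkage on residue mismatches, choosing a cutoff where membership is stable. Unrelated 45-mers differ at about 42 positions, so the gap should be obvious. Refit with one point per family, using its mean weighted by 1/SE² of fitness and the summed weights. Check that the result holds using each family's most precisely measured member, and report both sequence and family totals.

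Show the fit with and without this family. Since the slope vanishes without the knot, expect to report no evidence of a charge effect, with its confidence interval. If the sequences prove unrelated, check the feature calculations and ID joins before treating the cluster as biology.

The parent may still be interesting, so reclone it into fresh vector and host and compete it against the control, which separates a peptide effect from a hitchhiking mutation.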